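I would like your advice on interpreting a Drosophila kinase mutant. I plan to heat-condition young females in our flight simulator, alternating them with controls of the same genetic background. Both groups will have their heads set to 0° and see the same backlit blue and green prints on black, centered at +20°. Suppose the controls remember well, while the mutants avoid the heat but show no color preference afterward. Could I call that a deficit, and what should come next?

Compare the two genotypes directly on their heat-off scores, and if the mutants are reliably lower, report a deficit in this task. Treat each fly as one observation and give the difference with its confidence interval.

Good avoidance followed by no preference can also come from the display. That happens when color bars on black sit at or below eye level, where even normal flies show almost no memory. Tipping the head upward can also weaken memory for well-placed bars. Your bars, however, are already at +20°, around the best height, and both groups will have level heads. Controls that remember in the same sessions would show that the arrangement works. There would be no reason to search through other elevations.

Carry on with the ordinary follow-up. Balance which color is punished, and check that the mutants fly steadily and can distinguish the colors, so that you can narrow down which part of the task they fail. Keep the display as it is, and move on to a rescue or a second allele.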